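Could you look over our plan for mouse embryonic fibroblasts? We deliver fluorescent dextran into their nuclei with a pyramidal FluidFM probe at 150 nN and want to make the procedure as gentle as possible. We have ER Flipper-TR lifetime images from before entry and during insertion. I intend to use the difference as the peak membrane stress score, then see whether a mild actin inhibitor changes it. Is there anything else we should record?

Yes, keep imaging after the tip leaves, because you may be missing the peak. Pyramid withdrawal appears to strain cells again, sending ER and envelope lifetimes past their inserted values. The evidence is limited and comes from human cells, so test it in your fibroblasts first.

1. Most importantly, try a sharpened cylinder of similar stiffness alongside your pyramid (1 µm aperture, 50° bevel). Expect no withdrawal rise and less ER loading, but more tension at the entry point.

2. Standardize injected volume, dwell and retraction speed. Collect 18–40-second images before entry, throughout insertion, directly after removal and five minutes later.

3. Score envelope, ER and entry point separately. Use the long lifetime from a two-exponential reconvolution, fixing the short one per image.

4. Report both inserted minus baseline and first withdrawn minus last inserted for each cell.

5. Check the latter against untouched cells and injected cells with the tip left in equally long. Flipper senses lipid packing, so a rise alone does not prove mechanical stress.

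Test the inhibitor with cylinders, since pyramids can hide its effect.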